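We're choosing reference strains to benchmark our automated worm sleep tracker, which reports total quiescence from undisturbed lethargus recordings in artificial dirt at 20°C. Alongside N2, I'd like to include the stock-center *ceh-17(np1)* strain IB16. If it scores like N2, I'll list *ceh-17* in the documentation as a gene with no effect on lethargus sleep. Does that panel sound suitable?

Add an outcrossed line. Even an accurate tracker can score IB16 as normal, because its background disguises a quiescence deficit that outcrossing reveals.

Genotype your strains for *fln-2(ot611)*, which IB16 carries but which is only a suspect in the masking. Backcross to a wild type lacking it, and recover *np1* without *ot611*. Also have the tracker test whether longer motion bouts are followed by longer sleep. N2 shows this, while neither mutant background detectably does.

Use the outcrossed mutant as your reduced-quiescence reference, and don't list *ceh-17* as having no effect.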